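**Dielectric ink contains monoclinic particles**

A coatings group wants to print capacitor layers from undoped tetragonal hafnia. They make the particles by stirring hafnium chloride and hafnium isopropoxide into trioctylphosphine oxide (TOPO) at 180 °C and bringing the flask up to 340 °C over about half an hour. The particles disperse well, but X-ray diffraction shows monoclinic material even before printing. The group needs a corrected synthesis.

Most people first lower the final temperature, hoping to keep the crystals small enough to be tetragonal. However, the mixture still warms into the 200–340 °C range, where monoclinic rods are thought to get their start. A faster ramp might help, but no sufficient rate is known.

The remedy is to keep the precursors out until the TOPO is fully hot.

1. Blend 0.64 g of HfCl4 with 0.95 g of hafnium isopropoxide isopropanol adduct in a glovebox, and seal the powder in a transfer vessel.
2. Bring 10 g of degassed TOPO to 340 °C under argon, or to 390 °C for slightly finer tetragonal particles.
3. Tip in the entire blend against flowing argon while stirring vigorously. Work behind a shield and vent into the hood, because the vapors are flammable and corrosive.
4. Start with a two-hour hold, cool to about 80 °C, and wash with acetone.

Check the powder by diffraction before making ink. Whether the phase survives film processing is untested, so check again after ligand removal and annealing.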